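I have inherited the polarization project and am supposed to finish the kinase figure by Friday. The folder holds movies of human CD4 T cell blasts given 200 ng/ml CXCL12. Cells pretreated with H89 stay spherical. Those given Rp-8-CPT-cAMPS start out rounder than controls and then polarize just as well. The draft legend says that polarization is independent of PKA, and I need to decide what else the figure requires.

That initial rounding suggests the antagonist works until stimulation supplies enough cAMP to outcompete it. H89 competes with ATP, so it would keep working. I cannot dismiss this because CXCR4 couples to Gi: CXCL12 rapidly raises cAMP in CEM cells, partly via calcium. Primary cells are less well understood, so I will measure their cAMP.

First, though, I will repeat at 50 ng/ml with the antagonist unchanged, confirm that vehicle controls still polarize, and score each group against its own baseline. Inhibition there would implicate PKA, pending confirmation with Ht31. The legend can wait.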